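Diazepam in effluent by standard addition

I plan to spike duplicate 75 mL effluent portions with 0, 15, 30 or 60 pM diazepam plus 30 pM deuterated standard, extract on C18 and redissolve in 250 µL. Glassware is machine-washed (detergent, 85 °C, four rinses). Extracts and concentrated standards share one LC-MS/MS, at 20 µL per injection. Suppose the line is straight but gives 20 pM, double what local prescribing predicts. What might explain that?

The 300-fold concentration turns 20 pM into 6 nM, or about 120 fmol per injection at full recovery. The unexplained half is therefore about 60 fmol. Losses on glass, C18 or redissolution affect native and added diazepam alike, and the deuterated standard corrects for these and for ion suppression. Standard addition cannot, however, distinguish native drug from a constant extra contribution.

Carryover is one possible source. The highest spiked extract delivers roughly 480 fmol, so over 10% would have to carry over, far beyond a typical rough figure of 0.1% or less. At that rate, a standard of about 3 µM could supply the excess, but mainly in the next injection. This would usually separate duplicates or distort the line, whereas a straight line with a doubled intercept requires similar contamination throughout. Residue surviving hot detergent and four rinses is also unlikely to be so uniform. Unlabelled drug in the deuterated standard would be uniform, but would have to amount to a third of that spike, which is implausible.

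The prediction is much less precise. Only a small, poorly defined fraction of diazepam is excreted unchanged, so assuming 1% when the truth is 2% explains the whole gap. Discarded tablets, hospital or non-prescribed use, wastewater flow and treatment removal add further uncertainty. Cleavage of the main urinary conjugates releases oxazepam and temazepam, so it would not add diazepam.

The likeliest explanation is that the effluent really contains about 20 pM, or 5.7 ng/L, and the prescribing estimate is low by an unremarkable factor of two. A procedural blank containing the deuterated standard, a solvent injection after the strongest standard and a matching qualifier ion ratio would confirm this. Blanks would need to approach 10 pM equivalent to explain the discrepancy.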